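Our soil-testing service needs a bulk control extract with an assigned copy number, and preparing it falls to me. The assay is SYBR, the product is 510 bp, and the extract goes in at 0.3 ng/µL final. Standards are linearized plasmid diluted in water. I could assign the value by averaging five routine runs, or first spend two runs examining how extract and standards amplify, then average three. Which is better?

Five runs sounds safer, but all five would compare a complex material with a stripped-down one. If the two respond differently, each repeat inherits the same bias, and averaging just makes me more confident of the wrong number.

Here the difference is total DNA. Long amplicons can amplify inefficiently when there is almost none, as in my plasmid wells, although nobody has established why. The extract would then be assigned too many copies. Later runs would reproduce that value and pass, and a normal-looking standard curve wouldn't expose it.

I'll take the second route. The pilot will cover extract and high and low standards, with non-target pUC19 at 0, 0.025, 0.05 and 0.1 ng/µL in the shared master mix. I expect to need about 0.05, if our mix responds. For each well I'll fit log10 of baseline-corrected fluorescence over four to six exponential cycles, taking efficiency as 100 × (10^slope − 1). The lowest dose that brings standards and extract together goes into the three assignment runs, and into routine testing afterwards.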